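Culturing a kidney stone is meant to reveal what lives in it. I've been reading that a quick hand grind can miss sparse organisms, probably because they stay inside the larger chips. A short burst of bead beating, which makes a slurry, finds more.

I also read about purifying large complexes from bacterial envelopes. A wall-digesting enzyme used on whole cells can leave heavy contamination, probably because inaccessible wall survives and holds unwanted proteins together. Digesting after breaking the cells works better. In both cases, the material apparently needs opening before the key step can succeed.

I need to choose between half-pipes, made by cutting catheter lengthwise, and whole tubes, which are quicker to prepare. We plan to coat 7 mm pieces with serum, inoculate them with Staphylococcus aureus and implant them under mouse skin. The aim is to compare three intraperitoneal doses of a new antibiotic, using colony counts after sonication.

My key step also has a barrier in its way. The drug resembles the enzyme, and luminal biofilm the hidden wall. Whole tubes carry no blood and become stuffed with host tissue and immune cells, probably limiting entry. The stone comparison is looser, since sonication does release my bacteria. That is how sheltered survivors could flatten the dose response and make me abandon an active compound.

Half-pipes it is, and they must be cut before inoculation. Placement matters too, which neither reading would have told me: the opened lumen goes down, directly against the underlying tissue. I'll place the vehicle controls the same way, check for flipped or overlapping pieces before closing, and note any plugging at harvest.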